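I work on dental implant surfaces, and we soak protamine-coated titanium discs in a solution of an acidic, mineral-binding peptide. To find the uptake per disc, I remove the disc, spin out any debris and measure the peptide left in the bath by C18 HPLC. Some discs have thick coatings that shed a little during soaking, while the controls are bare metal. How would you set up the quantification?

Normally one would calibrate with pure peptide, but acidic peptides can partly stick in the HPLC and surface in the following injection, even with a harsher gradient. Protamine can suppress this. Your standards and bare-metal baths could therefore read low relative to baths containing shed coating, hiding some uptake.

Once the discs are out, supplement every bath sample and standard alike, using 10 µL of 1.5 mg/mL protamine per 190 µL. Calibrate on the original concentrations of at least four independently duplicated standards. Uptake equals (starting concentration − remaining concentration) × bath volume.

This 75 µg/mL supplement is borrowed from one nanoparticle system and needs validating for yours. Inject your strongest standard with and without it, following each with protamine alone. Hardly any peptide should appear after the supplemented one. Peak area should also stay level up to the most protamine any vial could contain. If either test fails, try more. Confirm peak separation and recovery from a used bath. Should the mixture precipitate, try acidifying before supplementing, then validate again.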